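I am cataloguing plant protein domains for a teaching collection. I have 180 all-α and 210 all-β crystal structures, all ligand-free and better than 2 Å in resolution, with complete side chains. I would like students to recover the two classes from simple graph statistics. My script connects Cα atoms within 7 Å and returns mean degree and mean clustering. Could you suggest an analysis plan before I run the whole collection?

Make the 7 Å in your script a variable, because that setting matters most. Left alone, it will probably give overlapping classes and persuade your students that the statistics are useless. Expect separation around 5.5 Å, where helices seem to retain contact triangles that sheets mostly lack. Tighter is not always better: at 5.0 Å each residue has only two or three links, clustering is almost zero, and the class order reverses.

First, generate graphs from 5.0 through 8.5 Å, using tenths of an ångström between 5 and 6. Leave adjacent residues connected.

Next, give each graph its two scores. Mean degree is twice the link count divided by the residue count. Mean clustering is the average of 2t/[d(d−1)], for a residue with d neighbours that share t links.

Then split the collection by family and train a logistic regression on both scores at each distance. Pick the distance within the training portion, and score each class on the untouched families. Use your full collection, since twenty per class can look deceptively tidy. Have students report how wide the successful interval is and confine claims of overlap to the distances they tried.

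Your complete side chains also allow a more forgiving graph. Connect residues only if they are consecutive or have one of these interactions:

- A main-chain or side-chain hydrogen-bond donor and acceptor are within 3.8 Å.
- Side-chain carbons of two hydrophobic residues are within 5.0 Å.
- Side-chain nitrogen and oxygen atoms of oppositely charged residues are within 6.0 Å.
- Disulfide sulfurs are within 2.2 Å.

Helical domains should score higher on both measures. Adjust the hydrogen-bond distance first: roughly 3.4–5.0 Å works, but 3.2 Å is too tight. The hydrophobic distance matters little. Connecting every heavy-atom contact will not give this separation, and mixed folds will overlap both classes.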